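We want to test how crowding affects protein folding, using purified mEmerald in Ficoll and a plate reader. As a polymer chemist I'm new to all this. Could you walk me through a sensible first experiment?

Start by unfolding mEmerald, diluting it into several Ficoll concentrations and watching fluorescence return. The chromophore survives unfolding but only glows in the folded protein, so you get both refolding speed and yield.

1. Make a buffer of 50 mM HEPES, 150 mM NaCl and 1 mM fresh DTT at pH 7.5. Prepare Ficoll 70 in it at 0, 50, 100 and 200 g/L, and recheck the pH.
2. Unfold 10 µM protein in buffered 6 M guanidine hydrochloride for two hours at room temperature. GFPs can be stubborn, so confirm that fluorescence has gone, and incubate longer or warm it if necessary.
3. Put 198 µL of each solution into a black, nonbinding 96-well plate in triplicate. At each Ficoll level, include blanks and native controls with the same final protein and guanidine concentrations.
4. Equilibrate the plate and reader at 25 °C. Use roughly 480 nm excitation and 520 nm emission, with gain fixed so native protein reads about 70% of full scale.
5. Add 2 µL of unfolded protein and mix immediately, giving 100 nM protein and 60 mM guanidine. Start only a few wells at once and note the delay.
6. Read every 10 to 15 seconds for ten minutes, then every minute until level, allowing one to two hours. Use a clear seal to limit evaporation.
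7. Subtract blanks and divide by the matching native control. Compare the plateau (yield) and the time to reach half of it (speed).

Mixing is the likeliest source of trouble, so practise with dye in your thickest Ficoll and dispense the Ficoll by reverse pipetting. If yield is low, try 25 nM protein, since an improvement points to aggregation. If much of the recovery precedes your first reading, use an injector or a stirred cuvette.

Once this works, repeat with sucrose at matched mass concentrations. Its chemistry is similar, which helps separate polymer crowding from ordinary solute effects.

If you later fit individual rates, a small, slow tail may be immature protein making its chromophore for the first time. To check, refold a sample denatured with 5 mM dithionite, which forces the chromophore to repeat its final oxidation, and exclude the tail from your folding results if the rates match.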